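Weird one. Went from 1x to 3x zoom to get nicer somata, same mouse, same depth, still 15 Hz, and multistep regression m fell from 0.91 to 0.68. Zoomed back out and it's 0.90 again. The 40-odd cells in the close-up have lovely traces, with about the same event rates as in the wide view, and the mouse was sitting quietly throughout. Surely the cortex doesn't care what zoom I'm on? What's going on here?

The cortex almost certainly hasn't changed. My bet is that you're summing far fewer cells, since 3x zoom covers a ninth of the area. Multistep regression is only immune to subsampling when losing cells scales the whole autocorrelation curve by one factor, as when spikes are missed at random. Imaging follows a fixed set of cells and sums their spikes into slow frames, which together can bias m downward even with perfect spike detection. Real traces also contain each cell's own fast fluctuations, from bursts and spike inference errors. Those grow roughly with cell count, while the slow shared signal grows with its square, so with 40 cells the fast part can take over a single exponential fit. At 15 Hz, your decay has gone from about 700 ms to 170 ms, which could be just that, even with lovely traces.

The quickest test uses the wide recording you already have. Refit a hundred random sets of 40 cells from across the field, then just the cells inside the close-up's footprint. If the random sets give about 0.7, it's cell count. If only the footprint drops, it's location: that patch sees less of the widespread slow activity, and you'll need to compare fields of equal size. If neither drops, look at the processing, especially ROI diameter and neuropil masks set in pixels. Cleaner somata at 3x may also carry less shared neuropil, in which case the wide value could be the inflated one.

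If it's cell count, check that the fit excludes lag zero and has a free amplitude, then plot the regression slopes against lag on a log axis. A steep initial drop followed by a tail parallel to the wide view's would support this explanation. Starting the fit at lag three or four may help. You can also split the cells into two random halves and fit the lagged cross-covariance between their sums, averaged over many splits, which removes each cell's correlation with itself. Trust either only if it recovers the wide value from 40 cells.

I'd use 1x for estimating m, and keep zoom and cell count matched across everything you compare. Plot m against subset size and average over random draws at one count where it levels off, provisionally 125 or more, though your own curve should decide. If it's still rising at the full count, even 0.91 is probably low. Matching everything at 40 is a poor substitute, because the bias also depends on the true m.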